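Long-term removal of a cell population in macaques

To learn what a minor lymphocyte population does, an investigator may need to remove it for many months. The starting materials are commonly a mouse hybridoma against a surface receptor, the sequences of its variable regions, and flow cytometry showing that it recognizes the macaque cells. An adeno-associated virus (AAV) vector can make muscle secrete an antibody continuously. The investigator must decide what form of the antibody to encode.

Test a simple chimera first. Unaltered mouse variable domains on rhesus IgG1 with the half-life-extending LS substitutions can sustain depletion for months without immunosuppression, when delivered intramuscularly in AAV9 carrying three miR-142 target sites. The frequent rejection of vectored HIV antibodies is a poor guide, since their exceptional somatic mutation correlates with anti-drug responses. Framework grafting risks affinity and immunosuppressants perturb lymphocytes, so reserve both for cases where anti-drug antibodies rise, serum antibody collapses and targets reappear. Because the supporting evidence is limited, verify durability in a few animals before scaling up.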